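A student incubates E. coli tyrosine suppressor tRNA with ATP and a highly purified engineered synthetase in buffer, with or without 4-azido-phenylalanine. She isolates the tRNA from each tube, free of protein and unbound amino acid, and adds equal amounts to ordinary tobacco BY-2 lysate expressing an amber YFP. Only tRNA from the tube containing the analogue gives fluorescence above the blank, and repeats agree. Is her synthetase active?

Fluorescence requires charged suppressor tRNA, so its possible sources are the enzymes that meet both tRNA and analogue. When free 4-azido-phenylalanine is supplied to BY-2 lysate, host enzymes apparently contribute, and the added enzyme must outperform a synthetase-free reaction.

Here, charging took place in buffer, and the free analogue was removed before translation. The tobacco enzymes had no supply to load. The usual comparison therefore holds: subtract the fluorescence without analogue from the fluorescence with it. That difference is reproducibly positive, so she can conclude that her synthetase is active.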